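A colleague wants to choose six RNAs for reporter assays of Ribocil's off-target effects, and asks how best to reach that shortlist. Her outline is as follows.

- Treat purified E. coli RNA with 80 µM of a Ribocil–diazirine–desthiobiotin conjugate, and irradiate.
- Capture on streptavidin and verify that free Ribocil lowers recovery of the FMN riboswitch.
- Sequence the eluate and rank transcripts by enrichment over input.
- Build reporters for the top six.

A shortlist made this way could send you cloning RNAs that have no affinity for Ribocil. Probes with desthiobiotin preinstalled can capture substantial unrelated RNA without any help from the ligand. Your verification would miss this, since free Ribocil lowers riboswitch recovery about equally for the pretagged probe and for a more selective one.

The list could also omit a true target. At 100 µM without rRNA depletion, that can happen even when the pretagged probe is sequenced against its own ligand-free control. Background might be responsible, or low read coverage might be.

I would revise the pulldown as follows.

1. Obtain a Ribocil diazirine-alkyne probe and a matched control lacking the ligand. Run them in parallel at equal concentration.
2. Incubate each with 5–10 µg of refolded RNA in the dark for 30 minutes at 37 °C.
3. Crosslink for 15 minutes at 365 nm, then ethanol-precipitate.
4. Attach the tag using 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM sodium ascorbate, for one hour at 37 °C.
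5. Precipitate again, capture on streptavidin and sequence.
6. Rank transcripts by enrichment over the ligand-free pulldown.

Expect selectivity by RT-qPCR to improve two- to threefold. That gain belongs to the complete procedure, including the click reaction and second precipitation, so copy all of it before trying shortcuts. You may lose about half the material in handling, but target recovery stays comparable at this input. Some background will remain, which is why the ranking needs the ligand-free baseline.

Your existing conjugate can still confirm the known riboswitch by RT-qPCR against its own ligand-free version. Choose the six reporters from the alkyne ranking.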